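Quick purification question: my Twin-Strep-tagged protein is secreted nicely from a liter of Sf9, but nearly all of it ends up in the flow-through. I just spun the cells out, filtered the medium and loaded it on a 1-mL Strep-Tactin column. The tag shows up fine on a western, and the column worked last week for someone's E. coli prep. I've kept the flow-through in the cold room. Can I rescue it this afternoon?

Yes, very likely. The main suspect is free biotin in the medium, which competes with your tag. Sf9 medium is also around pH 6.2, while Strep-Tactin binds best at 7.5 to 8. You can fix both together.

Add 110 mL of 1 M Tris pH 8, 1.5 M NaCl to the liter and check the pH. Then add avidin or BioLock, which mops up biotin without binding the tag. About 3 mL of BioLock or 15 to 20 mg of avidin per liter covers roughly 200 µg of biotin, but check IBA's table for your medium, since some need much more. Stir gently for 30 minutes, spin at 10,000 × g for 20 minutes and filter. Do this last, because raising the pH often produces a column-clogging precipitate.

Use fresh resin if possible, as yours has now seen a lot of biotin and may have lost capacity. On classic Strep-Tactin, HABA should turn the bed red, and a pale result suggests blocked sites. If it's Strep-Tactin XT, regenerate with fresh 10 mM NaOH and re-equilibrate immediately.

Before committing everything, mix 5 mL of treated material with 50 µL of fresh beads for 30 minutes and compare input, unbound and beads on a gel or blot. If binding is still poor, try a desalted aliquot. Success then points to leftover biotin or another medium component, while failure suggests a buried tag, leaving ion exchange for this batch and a longer linker next time.

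A liter takes about 17 hours at 1 mL/min, so load overnight in the cold, or batch-bind with a few mL of loose resin for two hours to finish today. If you have tangential flow filtration, concentrating tenfold and thoroughly exchanging into wash buffer speeds loading and replaces the avidin step. Elute with 2.5 mM desthiobiotin, or 50 mM biotin for XT.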